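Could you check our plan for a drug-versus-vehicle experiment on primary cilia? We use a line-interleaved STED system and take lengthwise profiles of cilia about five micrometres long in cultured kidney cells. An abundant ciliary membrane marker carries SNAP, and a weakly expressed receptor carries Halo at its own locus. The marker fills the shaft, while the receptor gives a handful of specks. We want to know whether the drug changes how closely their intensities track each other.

Change the labelling before collecting the series. Partial labelling and STED's small sampling volume make those specks largely a record of chance detection, along a cilium just as around a vesicle. Observed r ≈ true r × √(q1 × q2), where each q is the fraction of that profile's variance that is real. A drug that merely raised receptor abundance could therefore raise r.

1. Give the marker Halo, which generally labels more densely than SNAP, and image it by STED with silicon rhodamine.
2. Fuse the receptor to GFP and record it confocally on the interleaved lines. Check registration.
3. Pilot the dimmest condition, because the case for GFP rests on observed signal quality rather than a measured bias. Keep your Halo receptor line for confirming location.
4. Trace each cilium in STED, sample both channels along it, and calculate Pearson's r.
5. Compare with circularly shifted profiles, match cilium length and culture age, and report the coefficients alongside receptor intensity.

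Your conclusion will concern co-distribution at roughly 250 nm. Low values from dim cilia will not establish independence.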